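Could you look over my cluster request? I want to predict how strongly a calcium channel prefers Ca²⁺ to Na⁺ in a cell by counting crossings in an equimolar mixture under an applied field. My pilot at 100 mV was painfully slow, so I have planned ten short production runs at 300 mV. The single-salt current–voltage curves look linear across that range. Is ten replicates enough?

Keep production at about 100 mV or less, and request longer runs. Simulated calcium selectivity can drop from tens to one to roughly even by 200 mV, and replication cannot remove that bias. Your linear curves offer no protection, because selectivity arises from calcium blocking sodium, which neither single salt tests.

1. Choose the field so that fELz is at most about 0.1 V, where f is your charge-scaling factor, E is the input field and Lz is the box height.

2. Request tens of microseconds in total. Plan on a few calcium crossings per microsecond, and refine that estimate from your pilot.

3. Add a sodium-only run at the same voltage. Compare sodium conductance and filter occupancy with the mixture, where a working block may cut sodium conductance by hundreds of times.

4. Publish raw counts with an interval. A handful of sodium events leaves about threefold uncertainty either way.

The evidence for where selectivity fails covers few models. If you also run at 300 mV, repeat the block check there and present that ratio separately.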